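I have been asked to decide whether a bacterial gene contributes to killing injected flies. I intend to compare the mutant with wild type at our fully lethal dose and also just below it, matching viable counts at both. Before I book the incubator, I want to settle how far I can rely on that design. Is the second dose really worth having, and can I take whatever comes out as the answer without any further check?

Yes, the second dose is worth having. It can reveal a defect that the fully lethal dose misses. That is established for a mutant of one Providencia alcalifaciens strain in adult male Drosophila melanogaster at 25°C, which kills like wild type at about 30 CFU but later and less often than wild type at about 10. A control mutant that shows up at the higher dose is no substitute, since that dose can catch one defect and overlook another.

I cannot assume those numbers fit my bacterium, so I will first lower the wild-type dose until a few flies live. In the Providencia system, that means roughly one survivor in twenty near day four. If mine all die, I must go lower before judging anything.

Then I will inject both strains at both doses on the same day, with over 50 flies per group and a buffer control. I will plate each inoculum, count survivors every 2–6 hours for about four days, and run a log-rank test at each dose. I need to allow for longer follow-up at the lower one.

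Can I accept a difference that appears only there? It needs a repeat. Small inocula are proportionally noisier, and a shortage of live mutant cells could imitate a defect. I will inject the strains side by side again and plate again. If the difference goes away with matched counts, I will not call the mutant attenuated. If it stays, I can report low-dose attenuation. Assigning that to the gene takes complementation, because the strain might carry another change.

Can I accept overlap at both doses? Yes, provided the counts match and a few flies survive wild type at the lower dose. I would report no difference detected over that range.

I will book the wild-type titration first, then the main comparison, and hold a third slot for the repeat.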